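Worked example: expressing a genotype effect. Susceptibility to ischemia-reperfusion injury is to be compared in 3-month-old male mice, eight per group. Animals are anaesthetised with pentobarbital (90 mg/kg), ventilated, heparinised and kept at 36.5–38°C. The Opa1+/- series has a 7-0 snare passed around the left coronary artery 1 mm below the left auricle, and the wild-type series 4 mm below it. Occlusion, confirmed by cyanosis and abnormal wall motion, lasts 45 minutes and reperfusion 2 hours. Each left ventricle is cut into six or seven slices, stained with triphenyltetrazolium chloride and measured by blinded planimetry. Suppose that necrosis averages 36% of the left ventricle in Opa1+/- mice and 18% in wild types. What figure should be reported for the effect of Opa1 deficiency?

Your numbers invite a report of twofold, or 18 percentage points, but dividing by the whole left ventricle only works if both groups had the same amount of muscle made ischemic. Random variation in snare placement would tend to average out. Here, placement differs systematically with genotype.

A mouse ventricle is only roughly 7 to 8 mm long, so a snare at 1 mm cuts off much of the free wall, while one at 4 mm affects a far smaller apical territory. That could readily produce a twofold difference. For illustration, risk areas of 60% and 30% would mean that exactly 60% of the threatened muscle died in both groups. Cyanosis confirms occlusion without measuring its extent, and tetrazolium cannot distinguish surviving ischemic muscle from muscle that was never ischemic.

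You shouldn't report any figure for the effect of Opa1 deficiency from these data, because genotype and ligature position are completely confounded. Repeat with the same snare position in both groups, retie it after reperfusion, and perfuse Evans blue before tetrazolium staining. Then compare infarct as a percentage of area at risk, showing that the risk areas themselves are similar.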